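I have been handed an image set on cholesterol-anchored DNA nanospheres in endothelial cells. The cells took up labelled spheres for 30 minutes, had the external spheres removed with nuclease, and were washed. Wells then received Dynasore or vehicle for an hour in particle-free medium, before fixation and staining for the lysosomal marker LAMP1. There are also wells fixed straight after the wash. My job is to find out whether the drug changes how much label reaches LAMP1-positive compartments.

Seeing Dynasore alongside anchored DNA makes me wonder about attachment. When cells get an endocytosis inhibitor first, they can bind fewer particles as well as internalise fewer, and a cholesterol anchor is no guarantee against that. In that design I would expect both signals to drop, and I would have to account for the surface loss before interpreting uptake.

But these cells got the drug after loading had finished. Every well bound and took up spheres under the same conditions, and the outside ones were then removed. With none in the medium either, there was no attachment left for Dynasore to affect. The ordinary comparison with vehicle will answer the question, and I have no reason to build a binding curve or divide by surface signal.

First, I will check the images for saturation, channel bleed-through and unhealthy cells, using the same exclusion rules for all wells.

Second, I will outline the cells, subtract background, and make a LAMP1 mask with one thresholding rule, keeping the treatment labels hidden from myself.

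Third, I will calculate the delivered fraction for each cell as sphere fluorescence inside the mask divided by sphere fluorescence in the whole cell.

Fourth, I will average within each independent culture and compare drug with its matched vehicle, reporting the difference and a confidence interval. The wells fixed after the wash will tell me how much had already arrived before treatment.

Finally, I will look at total label per cell, since loss of label during the hour could shift the fraction.

If the delivered fraction is lower with Dynasore and the totals are comparable, I will report reduced delivery of label to LAMP1-positive compartments. I will describe it as an effect of the drug, since attributing it to dynamin would take independent evidence.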